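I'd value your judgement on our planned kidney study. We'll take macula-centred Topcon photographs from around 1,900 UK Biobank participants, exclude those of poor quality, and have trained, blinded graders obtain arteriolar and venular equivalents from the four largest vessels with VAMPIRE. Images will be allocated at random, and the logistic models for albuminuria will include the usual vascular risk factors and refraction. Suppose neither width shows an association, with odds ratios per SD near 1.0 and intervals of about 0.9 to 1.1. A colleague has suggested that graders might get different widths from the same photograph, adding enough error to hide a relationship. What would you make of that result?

VAMPIRE finds the vessel edges and calculates the widths in software, so the grader's influence is mostly in checking the disc position, labelling arterioles and venules, and rejecting bad segments. Two trained people will differ a little on those decisions, and combining several large vessels softens the effect of any one. Because your graders are blinded and the images are allocated at random, their differences should be unrelated to albuminuria. That leaves noise, which pulls an association towards the null.

Could it pull hard enough to hide something? For an odds ratio per measured SD, the log odds ratio shrinks by roughly the square root of the reliability. If agreement between graders were 0.8, a reasonable rough assumption for this kind of measurement, you would keep about 90% of the effect, and your upper limit of 1.10 would correct to about 1.11. Even at a disappointing 0.6, it would only reach about 1.13. For a true odds ratio of 1.3 to shrink to 1.1, reliability would have to be around 0.13, meaning that the readings were almost entirely noise. That isn't credible with trained graders and screened photographs.

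So I would take the result as an informative null. In these participants, after adjustment for vascular risk factors and refraction, neither arteriolar nor venular width has an appreciable association with albuminuria. Differences in odds much beyond 10% per SD are unlikely, although smaller ones remain possible.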